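Protein blots reveal which proteins an antibody recognises, so antibodies against the lipid 9-O-acetyl-GD3 should seemingly leave them blank. Yet pre-B leukaemia extracts give many bands, probably because proteins carry similar sugars that withstand electrophoresis and transfer. A procedure expected to eliminate a signal can leave something detectable behind.

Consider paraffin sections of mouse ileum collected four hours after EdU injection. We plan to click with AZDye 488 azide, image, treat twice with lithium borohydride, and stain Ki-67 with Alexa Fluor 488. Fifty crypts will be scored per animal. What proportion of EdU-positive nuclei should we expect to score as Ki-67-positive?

This plan also presumes a blank after processing, although a signal needs only its detectable feature to endure. Bleaching corresponds to blotting, and the clicked dye to the sugar, though the chemistry is unrelated. Whatever fluorescence remains will be credited to Ki-67, concealing labelled cells that lack it.

Expect a figure approaching 100%, whatever the biology. Unlike Alexa Fluor 488 on antibodies, EdU clicked with AZDye 488 stays bright through both treatments, by an unknown mechanism. To obtain a meaningful proportion, move Ki-67 to a spectrally separate channel. Alternatively, image it first, bleach at 1 mg/mL for 15 minutes, confirm its disappearance and click afterwards, since the reaction still works on borohydride-treated sections.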